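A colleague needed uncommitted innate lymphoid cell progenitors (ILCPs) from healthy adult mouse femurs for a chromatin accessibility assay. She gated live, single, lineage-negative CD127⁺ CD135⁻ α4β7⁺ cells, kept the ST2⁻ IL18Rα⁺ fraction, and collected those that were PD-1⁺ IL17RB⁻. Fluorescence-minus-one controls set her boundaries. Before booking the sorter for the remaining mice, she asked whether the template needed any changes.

Her template can stay as it is. An α4β7⁺ gate causes trouble when the target is the late ILC2-committed precursor, because α4β7 declines as IL17RB appears, although IL18Rα stays on until after ST2 arrives. That stage is sorted as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, at any α4β7 level. She, however, wants PD-1⁺ IL17RB⁻ ILCPs, which precede the decline and are still high for α4β7. The conventional gate suits these cells, so she should book the sorter and collect the remaining samples in the same way.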